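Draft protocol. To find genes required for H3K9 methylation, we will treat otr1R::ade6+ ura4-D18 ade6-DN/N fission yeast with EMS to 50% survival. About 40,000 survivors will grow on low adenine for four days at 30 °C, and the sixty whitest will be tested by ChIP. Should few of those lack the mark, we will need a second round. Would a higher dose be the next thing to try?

Comments. A higher dose would feed more mutants through the same filter, which equates the strongest appearance with the fullest defect. Whenever a true null gives only a middling signal, such a filter rejects it, however many candidates are supplied.

Your strain may be such a case. The nearly white clr4∆ colony belongs to the ade6-m210 background, whereas with ade6-DN/N it can be distinctly pink. Whiter colonies can have a silenced pigment gene, or chaperone or transcription defects that lighten them by an unknown route. A poor yield could thus mean that the mutants you wanted were left on the plates. Not every laboratory sees the same colours, so test this before changing the dose.

1. Grow the parent and an ade6-DN/N clr4∆ reporter strain under the screening conditions.
2. Replate the mutagenised stock alongside them. If clr4∆ is pink, pick that pink, passing over reds and near-whites.
3. Restreak beside the controls, and demote isolates that are markedly slow or temperature-sensitive on rich medium.
4. Measure tlh RNA by RT-qPCR. RNAi mutants are also pink, but keep tlh largely silent, whereas it rises strongly in clr4∆.
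5. Take the pinks with high tlh RNA to H3K9me2 ChIP, looking for background signal at both dg and tlh.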